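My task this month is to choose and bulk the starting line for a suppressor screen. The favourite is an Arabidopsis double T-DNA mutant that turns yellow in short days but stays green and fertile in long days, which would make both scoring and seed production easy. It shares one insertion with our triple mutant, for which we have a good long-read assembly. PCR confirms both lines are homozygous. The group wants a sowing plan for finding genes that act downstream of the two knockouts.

Identical insertion bands can come from chromosomes with very different flanks, even within one seed stock. The triple's assembly therefore cannot clear the double. If an adjacent duplication contributes to the yellowing, we could spend the screen recovering suppressors of that.

Before bulking, I will record the founders and sequence the double itself with long reads, using the generation we scored. I will assemble its locus and compare both lines over several hundred kilobases each side. Local depth over genome median should be near 1, whereas 1.5 or 2 would flag a heterozygous or homozygous duplication that tidy junctions could miss. Split reads would supply breakpoints for typing prospective parents and the original stock, and for testing cosegregation with yellowing.

I will also score individual stock plants in short days and remake the double with another allele of the shared gene. Nobody can give me a reliable frequency for this problem, but checking costs far less than screening. We sow at scale once the parent is verified and the yellowing reproduces.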